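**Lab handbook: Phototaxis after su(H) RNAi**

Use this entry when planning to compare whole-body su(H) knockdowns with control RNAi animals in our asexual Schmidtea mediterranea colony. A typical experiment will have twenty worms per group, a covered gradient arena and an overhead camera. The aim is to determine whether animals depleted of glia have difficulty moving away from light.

1. **Record both groups at rest.** Start worms at the arena's center and note their positions once a minute for five minutes. This supplies the baseline. Knockdowns reach the dark in two to three minutes, close behind controls, so stopping here misses most of their defect.

2. **Shake both groups under direct light for 20 minutes.** Set the orbital shaker to 50 to 100 rpm and the LED 25 to 30 centimeters away. Afterward, knockdowns arrive late or fail to arrive, whereas controls behave normally. A shorter or single stimulus might work. Substitute one only if it matches the full treatment in a parallel test.

3. **Monitor the water temperature.** Warming would add another stress to the experiment.

4. **Repeat the assay promptly.** Use the same transfer delay throughout so that all animals have equal time to recover.

5. **Retest some worms without stimulation.** They show whether a second visit to the arena changes performance by itself.

6. **Test for dark preference.** Compare mean positions with the midpoint, which represents chance, using one-sample t-tests with Bonferroni correction. Leave out time zero, since you chose that position.

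7. **Compare the groups directly.** Subtract baseline from post-challenge scores and test whether the change differs between groups. One group beating chance while the other does not is insufficient. Retain worms that never reach the dark, because dropping them removes the most impaired animals.

8. **Inspect speed and heading.** Slow crawling and misdirected crawling can produce the same final position.

9. **Verify glial depletion.** The defect probably results from glial loss. The gene is also expressed elsewhere, where its knockdown could impair movement or orientation after stress. Obtain evidence independent of Notch before making a firm attribution.

Base the behavioral verdict on the comparison in step 7, and book enough camera time for both recordings.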